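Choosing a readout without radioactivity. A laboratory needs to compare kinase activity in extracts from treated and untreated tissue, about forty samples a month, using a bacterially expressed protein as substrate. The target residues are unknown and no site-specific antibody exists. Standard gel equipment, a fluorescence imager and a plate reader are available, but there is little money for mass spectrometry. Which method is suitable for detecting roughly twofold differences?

I would use Phos-tag SDS-PAGE. It slows phosphorylated protein without your needing to know the sites, and the fraction shifted is a ratio within one lane, so twofold differences are readily measurable. Detect the substrate by fluorescent western blot against its tag, or label it with a dye beforehand and scan the gel directly.

1. Prepare extracts with protease and phosphatase inhibitors, desalt them to remove ATP and chelators, and match total protein.
2. Start with 1 to 2 µg substrate and 5 to 10 µg extract in 20 µL of 25 mM Tris pH 7.5, 10 mM MgCl2, 1 mM DTT, 1 mM ATP and phosphatase inhibitors at 30 °C.
3. Run a pilot from 5 to 60 minutes at two extract amounts. Choose conditions where doubling the extract doubles the signal, usually below 20 to 30% conversion.
4. Try 25 and 50 µM Phos-tag with twice that concentration of MnCl2, using about 8% acrylamide for a medium-sized protein. If separation is poor, try the zinc and Bis-Tris version.
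5. Before blotting, soak the gel in transfer buffer with 10 mM EDTA three times for ten minutes, then once without, or the phosphorylated forms will transfer poorly.
6. Divide the shifted signal by total substrate signal and subtract the fraction shifted at time zero, using at least three or four biological replicates and a pooled reference extract on every gel.

Include no-ATP and no-extract controls, and confirm once that lambda phosphatase removes the shift, washing out the inhibitors first. Also run each substrate batch alone, with and without phosphatase, since protein can come out of E. coli already phosphorylated, which would compress a twofold difference. If it has a phosphatase-sensitive slow band, dephosphorylate the batch (unless your kinase needs a priming phosphate), repurify to remove the phosphatase, and recheck.

If your substrate does not shift cleanly, recover it on affinity beads, run an ordinary gel and use Pro-Q Diamond followed by a total protein stain. This also suits substrates with many sites. ATPγS with alkylation and a thiophosphate ester antibody is another option, although some kinases use it poorly. I would avoid plate assays for ADP or ATP, because ATPases in the extract will swamp the signal.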